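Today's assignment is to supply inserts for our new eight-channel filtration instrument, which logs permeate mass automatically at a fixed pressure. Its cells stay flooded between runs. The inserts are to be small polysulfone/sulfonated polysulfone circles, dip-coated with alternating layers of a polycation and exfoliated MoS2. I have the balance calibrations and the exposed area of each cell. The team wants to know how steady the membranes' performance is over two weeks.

Flooded cells amount to two weeks of immersion. Loading the inserts dripping wet would seem kindest to them, but a freshly assembled film that has never dried can separate from this support under water. The logger would simply report a generous flow. So I will give the inserts 10 minutes at 60 °C between their final rinse and loading, which probably seats the film more closely. They must not dry out fully, or the support will lose its permeability.

Working backward, I want a coating that tolerates that heating. PDDA-functionalized reduced graphene oxide, with sheets about as large as the MoS2, is the better partner. Ordinary PDDA polymer seems to allow aggregates that restack and slack regions that swell in salt. I anticipate a permeability penalty near 20 percent with the sheets and near 40 with the polymer.

Both dipping baths will be at 0.5 g/L and pH 7, with about 15 minutes per layer and a rinse after each. Nine bilayers will do. Going past about twelve invites delamination, and drying every six to build thicker films is an untested idea.

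Eight channels let me run duplicates of coated heated, coated unheated, bare heated and bare unheated inserts. I will convert mass to volume and compute volume/(area × time × pressure). The bare inserts show what heating costs the support, and extra loss in the coated ones would hint at restacking.

Since the recipe's effect on adhesion is known only from appearances at one oven setting, I will also keep heated and unheated circles in clear dishes, where shed film or bald areas will show. The mildest treatment that leaves neither becomes our standard.

For integrity, I will measure polyethylene glycol rejection at steady state on the first and last days. If an insert pales or starts leaking, peeling is the first thing to rule out, ahead of oxidation.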